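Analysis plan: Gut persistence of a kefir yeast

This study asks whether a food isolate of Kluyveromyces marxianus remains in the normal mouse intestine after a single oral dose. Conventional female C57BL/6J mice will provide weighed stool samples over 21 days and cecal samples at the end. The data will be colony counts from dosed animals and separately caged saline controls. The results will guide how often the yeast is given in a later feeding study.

A pilot across several cages will use plain water, because antibiotics would disturb the relevant competitors. Even Candida glabrata gives mixed results in untreated mice, with three-week carriage near 10³ CFU/g of cecum supported by one facility and unexplained clearance elsewhere. Our species therefore needs its own check. Since dilutions alone could miss carriers, we will also plate undiluted homogenate and report the one-colony detection limit, fraction positive and log CFU/g. Persistence requires most mice to plateau and remain positive on day 21, with negative controls. Loss will count as clearance once inoculum viability and sensitivity are verified.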